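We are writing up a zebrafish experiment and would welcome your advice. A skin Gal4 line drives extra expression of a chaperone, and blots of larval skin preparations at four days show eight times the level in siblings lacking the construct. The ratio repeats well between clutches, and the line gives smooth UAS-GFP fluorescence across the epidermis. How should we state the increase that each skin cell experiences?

So far, you have an eightfold tissue average. The chaperone could be concentrated in a few cells despite smooth GFP, because the two proteins need not be produced or cleared alike. There is little evidence on how often that occurs, so test your line directly.

1. Immunostain the chaperone in four-day transgenic larvae and control siblings. Add a nuclear dye so that dim cells get counted.
2. Image below saturation, subtract background, and plot the intensities of individual epidermal cells. If they all move up together, report roughly eightfold per cell.
3. If only some rise, choose a cutoff from the siblings and determine the proportion above it, f, in each larva. This number matters most.
4. Calculate the responders' mean as R = 1 + (8 − 1)/f. Half responding would mean fifteenfold. This assumes comparable sizes and baselines, with the others unchanged. Unresponsive tissue in your preparations will make R too low.
5. Bootstrap over clutches, try neighboring cutoffs, and report both f and R.

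If no antibody works for staining, label eightfold as a tissue average.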